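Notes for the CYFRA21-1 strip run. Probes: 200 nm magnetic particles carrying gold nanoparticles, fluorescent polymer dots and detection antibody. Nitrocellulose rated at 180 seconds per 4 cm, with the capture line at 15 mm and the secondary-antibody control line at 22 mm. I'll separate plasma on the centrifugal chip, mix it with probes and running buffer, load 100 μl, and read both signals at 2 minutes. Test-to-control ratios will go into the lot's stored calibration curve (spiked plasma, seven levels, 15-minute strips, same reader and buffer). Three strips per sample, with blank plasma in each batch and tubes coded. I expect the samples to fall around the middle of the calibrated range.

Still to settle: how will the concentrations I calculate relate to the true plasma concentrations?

The detail that matters is that your samples are read at 2 minutes and your calibrators were read at 15. Some residual binding at 15 minutes would be harmless if both shared that time. To use the curve at 2 minutes, the test-to-control ratio must already have reached its 15-minute value.

Wicking time scales roughly with distance squared, so your membrane rating puts the front at the test line at about 25 seconds, at the control line at about 55 seconds, and near 33 mm at 2 minutes. Plasma viscosity and pad wetting will slow this, and 200 nm probes may lag further. On a strip a few millimetres wide, only roughly 10–20 μl of your 100 μl will have entered the membrane.

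The ratio won't cancel that, because the test line has a head start. At 2 minutes, about 18 mm of liquid has passed it, against 11 mm for the control, a roughly 1.6-fold advantage that mostly disappears as the rest flows through. Slower flow makes the early imbalance larger. Incomplete antigen binding, or a control line that saturates by 15 minutes, would push the other way, and uncleared probes add background, so this is no correction factor. It is still easily large enough to matter in mid-range, and neither blanks nor triplicates will expose it.

Your calculated concentrations will most likely overestimate the true ones, plausibly by tens of percent or more, because the control line is underdeveloped relative to the test line. Read the strips at 15 minutes to use the stored curve. If you need a 2-minute result, build a new spiked-plasma curve at exactly that time and check its precision. Reading a known mid-range sample at 2, 5, 10 and 15 minutes will establish the actual direction and size of the bias.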